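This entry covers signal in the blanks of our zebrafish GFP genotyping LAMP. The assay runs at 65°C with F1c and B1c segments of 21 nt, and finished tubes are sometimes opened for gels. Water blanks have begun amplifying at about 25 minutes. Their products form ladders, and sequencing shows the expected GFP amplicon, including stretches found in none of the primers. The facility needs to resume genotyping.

Shortening F1c and B1c can help when the primers themselves generate background. These blanks contain target sequence that no primer could supply, so treat this as ordinary contamination and keep the design.

1. Discard opened reagents and water, because they may carry template.
2. Clean benches and equipment with dilute bleach, then rinse, to remove stray DNA.
3. Separate setup from gel work, because opened tubes spread amplicon.
4. Run fresh blanks and a positive control to confirm recovery.
5. Repeat the affected samples, since their positive calls are unreliable.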